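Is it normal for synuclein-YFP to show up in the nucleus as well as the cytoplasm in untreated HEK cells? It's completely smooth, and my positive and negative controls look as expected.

Yes, that's normal. Synuclein-YFP is only about 41 kDa, small enough to diffuse through nuclear pores, and synuclein itself can enter the nucleus. A smooth signal in both compartments, often with darker nucleoli, is what you'd expect from soluble reporter in untreated HEK cells.

With your controls behaving, there's nothing to change. Just score inclusions as distinct bright puncta above each cell's diffuse signal, so that a bright nucleus isn't counted as an aggregate. If you use automated detection, a local contrast threshold and an upper size limit usually take care of that, and a quick look at the masks on a few untreated fields will confirm it.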